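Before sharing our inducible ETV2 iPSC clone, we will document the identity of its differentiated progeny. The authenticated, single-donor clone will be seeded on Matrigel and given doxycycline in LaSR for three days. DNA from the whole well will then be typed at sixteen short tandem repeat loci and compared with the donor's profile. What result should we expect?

Review: This samples an entire culture after a forced fate change. Such conversions can be incomplete in some environments, and a bulk measurement then includes the cells left behind. With ETV2, LaSR can yield only about 30% endothelial cells, against over 90% for dense cultures in plain, insulin-free DMEM/F12. The reason is unknown and labs differ, so anyone who needs pure endothelium should check both media by flow cytometry.

A mixture misleads only if its members differ in the property measured, though. You are measuring inherited repeat lengths, which converted and unconverted cells of one clone share. A well that is one-third endothelial will give the same profile as a pure one. Expect a match to the donor, and go ahead in LaSR, extracting the whole well without sorting.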